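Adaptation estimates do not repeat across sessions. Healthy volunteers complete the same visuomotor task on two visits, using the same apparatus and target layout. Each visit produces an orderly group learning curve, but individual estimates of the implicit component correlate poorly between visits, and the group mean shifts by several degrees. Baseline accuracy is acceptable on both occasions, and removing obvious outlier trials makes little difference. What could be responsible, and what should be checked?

The likeliest explanation is carryover from the first visit, combined with noisy individual estimates. Implicit adaptation is often smaller on re-exposure, even as remembered aiming makes overall learning faster. A uniform shift would not lower the correlation, however, so check the two problems separately.

For the shift, look at its direction. Lower implicit scores with faster early learning and longer reaction times suggest more re-aiming, while lower scores alone suggest attenuation. Washout with normal cursor feedback can itself cause this, so if you used it, compare with first-timers given matched practice. Higher scores suggest retained adaptation or continued aiming during probes, so inspect the first no-cursor baseline reaches of visit two. Interleaved probes can pick up remembered aiming, so check whether the gain is confined to early learning and absent from a final aftereffect block. Also confirm that instructions and the delay before probing matched, because part of the aftereffect decays within a minute.

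For the correlation, calculate split-half reliability within each visit. If it is poor, collect 30 to 40 no-cursor probes in short blocks with top-up training, subtract baseline biases by target, and use direct averages instead of fitted parameters. If it is good, people are probably changing strategy or carrying over different amounts. Check the spread too, since similar participants yield low correlations even with precise measurements.

Next time, use an error clamp to minimize aiming, script the instructions, and pilot with a gap of several weeks. If the shift persists, counterbalance the order of conditions or compare separate groups on their first exposure.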